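This guidance is for choosing enzyme variants for scarce fermenter runs in acid-to-aldehyde-to-alcohol pathways. Ranking by speed or flask conversion can discard the better producer. In Corynebacterium glutamicum making 1,5-pentanediol, the M296E variant of the carboxylic acid reductase MAP1040, with about a tenth of wild-type catalytic efficiency, looks ordinary in flasks and leaves acid unconverted. In batch fermentation, it gives roughly one and a half times the wild-type titer and twice the cell density, with no leftover acid.

The slower enzyme probably keeps toxic aldehyde from forming faster than it is removed, though it could instead ease ATP and NADPH drain. Flasks may hide the advantage through lower flux, or simply through noisy titers.

Check whether lower activity helps your strain by running duplicate batch fermentations of wild type, wild type on a weaker promoter, and a slow variant. Track product, acid, biomass and chemically trapped aldehyde over time. A win by both low-activity strains supports turning activity down, whatever the mechanism.

If lower activity wins, the first thing to try is spreading further candidates across activity levels, including a slow one. One way to shortlist them is to keep variants whose flask titers are within scatter of wild type, without penalizing leftover acid.

To identify slow variants, compare kcat/Km. One suitable assay follows NADPH oxidation at 340 nm and 30 °C in 1 mL of 100 mM HEPES (pH 7.5), 10 mM MgCl2, 0.5 mM ATP and 0.1 mM NADPH, with 50–100 µg purified enzyme and 5–200 mM substrate, here 5-hydroxyvaleric acid.

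Confirm any batch winner in fed-batch. In this pathway, with YqhD as the downstream aldehyde reductase, the slow variant's final advantage shrinks during feeding, and the culture still stalls and accumulates acid. When that happens, replace YqhD with the aldehyde reductase GOX1801, which clears the acid and roughly doubles fed-batch titer.

The slow variant's advantage is specific evidence about this enzyme and host, and an ordinary flask titer does not guarantee a batch gain. With other hosts or reactive intermediates, keep a slow variant on the shortlist as a cheap precaution, but run the check before investing in a full activity series. Favor the faster enzyme when neither low-activity strain beats it, and examine the downstream step instead. By default, give one slow variant that maintains flask titer a fermenter comparison before discarding it.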